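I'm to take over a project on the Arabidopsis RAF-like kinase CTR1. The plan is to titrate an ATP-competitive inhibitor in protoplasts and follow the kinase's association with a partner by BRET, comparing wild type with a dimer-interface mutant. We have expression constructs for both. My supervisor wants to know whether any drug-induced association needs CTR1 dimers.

A flat mutant curve won't be enough. An interface mutation can weaken inhibitor binding to a kinase, which could pass for a dimer requirement. I don't know whether CTR1 behaves that way, so I'll check.

I'll purify both domains, measure each one's tracer Kd, and run inhibitor competition with minimal ligand depletion, using Ki = IC50 / (1 + [tracer]/Kd). I'll also measure dimerization in protoplasts over my response doses. I'll put a lost response down to lost dimers only if the mutant binds normally and the drug no longer pairs it up.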